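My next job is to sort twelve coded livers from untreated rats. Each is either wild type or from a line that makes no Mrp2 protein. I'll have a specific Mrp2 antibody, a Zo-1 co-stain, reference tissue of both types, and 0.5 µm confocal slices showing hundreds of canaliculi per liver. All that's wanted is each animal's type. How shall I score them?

I'll be looking at thin cuts through hollow channels, where darkness may just mean that the plane found a gap. Canalicular centers can show lumen instead of microvilli, which probably explains why they are weak at grading transporter retrieval.

To mislead me, though, that variation would have to make my two groups overlap. Some wild-type centers may well be dim, but across hundreds of canaliculi plenty will be bright. A liver without the protein will have no specific signal wherever the plane falls.

Ordinary central intensity will do. I'll find canaliculi by Zo-1, average their Mrp2 signal above background, and match each liver to the positive or negative reference.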